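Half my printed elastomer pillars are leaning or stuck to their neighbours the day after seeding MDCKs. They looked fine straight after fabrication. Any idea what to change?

My best bet is capillary collapse during sterilising, coating or seeding, when a passing liquid surface pulls the pillars together and they stick. To check, take a cell-free array through the same steps and inspect it after each one.

1. If pillars clump without cells, keep them submerged throughout. Wet them in ethanol, exchange into PBS with five or six partial changes, and never aspirate to dryness. If you must dry them, use critical point drying.
2. If they fall during protein stamping, use lighter contact or coat from solution.
3. If they lean only under cells, especially inward at colony edges, the MDCKs are pulling too hard. Recovery after trypsin confirms this, although touching tips may stay stuck. Seed more sparsely, image earlier or stiffen the pillars.
4. If they slowly lean while submerged without cells, suspect undercuring or swelling. Increase the exposure or post-cure, wash out the developer thoroughly and shorten the ethanol soak.

If careful handling isn't enough, print shorter, wider pillars with larger gaps. Cutting the height by 20% or increasing the diameter by 20% roughly doubles the stiffness. Put several geometries on one chip to find the softest that survives, and recalibrate if you're measuring forces.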